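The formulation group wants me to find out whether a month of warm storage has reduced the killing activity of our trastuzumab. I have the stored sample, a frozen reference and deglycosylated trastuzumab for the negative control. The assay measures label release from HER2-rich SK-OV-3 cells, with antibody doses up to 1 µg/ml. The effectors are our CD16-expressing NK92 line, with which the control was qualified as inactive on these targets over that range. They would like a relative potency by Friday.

The routine is to accept the deglycosylated antibody as the negative control and compare the sample with the reference. Its weak point is that inactivity does not carry over from one kind of effector to another. Primary CD56+ cells are much more sensitive than NK92 cells, and with them this control can give something like 40% of the parent's lysis at 1 µg/ml. Calling that background would discard real killing.

Here, though, the effectors are the same NK92 line used to qualify the control, with the same targets and dose ceiling. No donor cells are involved, so the routine is sound and I will follow it.

1. I will prepare matching dilution series of the reference and stored sample in triplicate, with the negative control in its usual wells.
2. I will include targets alone for spontaneous release, detergent-treated targets for maximum release, and the standard antibody-free cocultures.
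3. I will add NK92 cells at our established ratio and incubate for our established time.
4. I will calculate percent lysis as 100 × (sample − spontaneous)/(maximum − spontaneous).
5. I will apply the normal plate acceptance criteria and subtract the negative control's lysis. In this system it measures the same background as the antibody-free wells.
6. I will fit four-parameter logistic curves and confirm that the plateaus are defined and the shapes are similar enough for a single potency ratio.
7. I will report relative potency as 100 × reference EC50/sample EC50, with a confidence interval from independent runs.

A stored sample that needs more antibody for the same lysis will come out below 100%. I will describe the result as potency in the NK92 assay, which answers the formulation group's question. The control needs no further investigation for this job.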